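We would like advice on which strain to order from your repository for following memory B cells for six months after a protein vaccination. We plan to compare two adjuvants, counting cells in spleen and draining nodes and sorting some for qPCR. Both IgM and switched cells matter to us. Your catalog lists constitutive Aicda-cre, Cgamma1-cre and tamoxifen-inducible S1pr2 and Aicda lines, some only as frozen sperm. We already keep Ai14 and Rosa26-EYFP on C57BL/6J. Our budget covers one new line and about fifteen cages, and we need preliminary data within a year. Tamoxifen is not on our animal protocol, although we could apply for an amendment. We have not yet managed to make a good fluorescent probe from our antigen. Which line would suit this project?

I would order the tamoxifen-inducible Aicda line (Aicda-CreERT2), cross it to your Ai14, and apply for the amendment now. Without an antigen probe, the timing of labeling is your main link to the vaccine. This line can mark both germinal center (GC) and GC-independent responses, which matters because much IgM memory arises outside GCs. Labeling is incomplete, so the readily recombined Ai14 is a better partner than EYFP. Keep the Cre heterozygous, since the knock-in disrupts Aicda.

S1pr2-CreERT2 is the better choice if you mainly want GC-derived memory, which it labels efficiently, or if it is available live and Aicda recovery would be slow. Constitutive Aicda-cre accumulates lifelong background that would swamp your response. With a sensitive reporter it can also label developing B cells, whose naive descendants then pass for IgM memory. This doesn't hold for every line and should matter much less with a tamoxifen pulse, but check CD93+ transitional cells for label in your pilot. Cgamma1-cre is the fallback if tamoxifen is refused, but it also has background, and its bias toward IgG1-promoting conditions could distort an adjuvant comparison.

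Confirm live availability before ordering. Allow roughly three to four months for sperm recovery and another three to four to breed adult experimental mice, which pushes the six-month endpoint beyond your year. Ask whether IVF can use homozygous Ai14 oocytes to save a generation, and plan a six-week time point for preliminary data either way.

Start with a small pilot giving 2 mg tamoxifen intraperitoneally every other day from days 4 to 12, and check GC labeling around day 14. Extend dosing if either adjuvant produces prolonged GCs. Fifteen cages should cover three or four breeding cages and about five mice per group at two time points. Include tamoxifen-treated, adjuvant-only controls for each adjuvant, because ongoing environmental responses get labeled too, plus a few vaccinated mice without tamoxifen to measure leak.

Count Tomato+ CD19+ CD38+ GL7- CD138- cells per organ, split into IgM+ and switched fractions, and sort directly into lysis buffer for qPCR. An antigen-coated ELISpot on restimulated sorted cells will let you check specificity without a fluorescent probe.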